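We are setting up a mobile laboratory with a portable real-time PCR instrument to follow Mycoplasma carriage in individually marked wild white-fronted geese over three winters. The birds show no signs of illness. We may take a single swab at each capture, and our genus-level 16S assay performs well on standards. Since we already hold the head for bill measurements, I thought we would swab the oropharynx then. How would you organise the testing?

Turn the bird around and sample the cloaca at every capture. That is where geese mainly carry these organisms, including thriving wild ones. Real-time detection still depends on what reaches the tube, and oropharyngeal sampling would probably record most carriers as negative winter after winter.

1. Gently twirl a sterile synthetic swab against the cloacal lining at a depth of 1–2 cm. Hold it cool in compatible medium, and freeze anything awaiting extraction that day at −20 °C or lower.
2. Run your 16S assay with an internal amplification control, repeating inhibited reactions before scoring them.
3. Type positives for M. anserisalpingitidis as a priority, then for M. anseris, M. anatis and M. cloacale. Send unassigned samples for 16S sequencing and a few M. anserisalpingitidis samples for partial rpoB sequencing.
4. Tabulate the fraction of birds positive each winter, recording the site.

Well over half may be positive, although little is known about live birds or seasonal changes. Ask permission to take both swabs from an initial subset, and see which site finds carriers that the other misses.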